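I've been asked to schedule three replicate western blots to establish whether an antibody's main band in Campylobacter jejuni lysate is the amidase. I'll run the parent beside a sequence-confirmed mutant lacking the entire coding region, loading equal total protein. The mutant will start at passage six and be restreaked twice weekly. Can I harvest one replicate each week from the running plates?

These replicates will come from a lineage that keeps growing with a defect, and such lineages can become healthier as they go. This mutant can lose much of its slow growth and chaining in about five passages while its genome shows no suppressor. If I were measuring severity, I'd need fresh isolates to set against their descendants.

To mislead me, however, recovery would have to alter the property I'm relying on. All I need from the mutant is a lysate containing no amidase. With the whole coding region gone, it cannot make that protein, however well it comes to grow or separate. It will be just as amidase-free in week three as in week one.

I'll harvest parent and mutant from the running plates each week, load them side by side, and score whether the band is missing from the mutant lane.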